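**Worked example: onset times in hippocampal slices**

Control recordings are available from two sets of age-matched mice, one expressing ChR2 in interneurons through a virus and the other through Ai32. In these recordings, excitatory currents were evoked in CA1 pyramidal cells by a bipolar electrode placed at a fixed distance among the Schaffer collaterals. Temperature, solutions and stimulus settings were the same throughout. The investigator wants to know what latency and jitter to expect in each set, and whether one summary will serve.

A light-evoked latency includes the time that ChR2 takes to bring axons to threshold. Reporter expression can lengthen that time by a nearly constant amount, so strong flashes give later currents with similarly low jitter, and latencies must be separated by route.

Here, however, an electrode fires the axons, and ChR2 plays no part in their recruitment. Expect similar latency and similar jitter in both sets. Measure from stimulus onset to current onset in each sweep, calculate each cell's mean and standard deviation, and combine the sets after routine quality checks.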